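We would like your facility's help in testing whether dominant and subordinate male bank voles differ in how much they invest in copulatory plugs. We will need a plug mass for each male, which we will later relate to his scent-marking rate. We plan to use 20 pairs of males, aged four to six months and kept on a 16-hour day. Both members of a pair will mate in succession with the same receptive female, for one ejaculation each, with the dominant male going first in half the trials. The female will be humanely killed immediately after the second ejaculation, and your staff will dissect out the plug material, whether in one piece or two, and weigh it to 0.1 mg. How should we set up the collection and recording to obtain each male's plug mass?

My first thought is to record each piece's position, assign the deeper one to the first male, and weigh them separately. That works only if both plugs stay in the female and remain distinguishable.

I see little reason to worry about maturity or seasonal regression in males of this age on long days. Weighing to 0.1 mg should be adequate, and immediate dissection leaves little time for loss after the second ejaculation.

The interval before that ejaculation troubles me more. Bank voles intromit repeatedly before ejaculating, and in rodents this can dislodge an earlier plug. I therefore see a substantial risk that the first male's plug would be partly or wholly gone. One piece could be the second plug alone or two compacted together, while two pieces could be fragments of one.

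Would balancing the order rescue this? It spreads order effects across ranks, but cannot recover an individual's missing mass. Could I genotype the pieces? That identifies whose sperm or cells are present, whereas the mass is mostly coagulated gland secretion, and sperm can mix between plugs. Searching the cage might recover displaced material, but it could be dried, incomplete or partly eaten. Removing the first plug between matings would establish ownership, but risks breaking it and altering the second mating.

So I would change the mating design before we collect anything. I would give each male his own unmated receptive female, requiring 20 × 2 = 40 females, and have her humanely killed immediately after his single ejaculation. We would dissect out all plug material and record its fresh mass against his identity, pair and rank. My two precautions would be to standardise the males' sexual rest and keep the dissector blind to rank.

I am confident this will give attributable masses for comparison with scent marking, though I cannot say whether the ranks will differ.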